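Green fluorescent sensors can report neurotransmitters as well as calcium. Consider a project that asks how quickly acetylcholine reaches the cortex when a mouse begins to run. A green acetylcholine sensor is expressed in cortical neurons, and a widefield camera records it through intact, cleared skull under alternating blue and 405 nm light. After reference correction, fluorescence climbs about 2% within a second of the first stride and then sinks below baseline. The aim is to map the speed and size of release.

Before mapping release, find out what an insensitive fluorophore does. Blood absorbs both excitation and emission light, and through cleared skull even plain GFP can brighten quickly and then dim at running onset. Such changes can reach a few percent. The 405 nm correction may miss them because absorption and penetration vary with wavelength.

Image GFP-only mice with the same expression pattern, skull preparation, optics, and behavior. Process both groups identically, including the correction, and calculate ΔF/F = (F − F0)/F0, where F0 is baseline fluorescence. Compare onset-aligned traces region by region at similar speeds. Any early or late deflection remaining in GFP estimates the uncorrected artifact.

Subtract the GFP mean from the sensor mean, bootstrapping mice and then onsets. The difference is approximate because brightness and background differ, so infer release only where the sensor clearly exceeds the control.

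Replacing the skull with glass largely removes the fast artifact but leaves the slow one. The evidence for this is limited, so verify it with GFP in your own preparation.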